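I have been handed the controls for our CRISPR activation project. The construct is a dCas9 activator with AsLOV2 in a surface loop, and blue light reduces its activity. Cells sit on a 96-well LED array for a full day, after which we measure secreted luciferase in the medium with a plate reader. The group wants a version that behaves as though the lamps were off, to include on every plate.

What catches my eye is that luciferase collects in the medium throughout a day of illumination. Even slight switching has hours to register. My reflex would be C450V, but preventing the flavin adduct need not prevent signaling, and a strong switch can retain a tenfold or greater response. C450A blocks the same step, so I cannot assume it is safer. Nor would I trust I532E/A536E to hold the opposite state.

I will make Q513L, numbered as in full-length phototropin, since it should interrupt the relay from flavin to Jα helix. The first plate will carry this mutant, the parent and the activator without AsLOV2, each lit and shaded on our real schedule. Medium from plain cells supplies the blank for (dark − blank)/(light − blank).

I need a ratio close to one together with luminescence like the shaded parent's. Flat, feeble output could just mean broken protein. Support for Q513L comes from a different fusion, and other groups' experience is mixed, so that plate decides whether we adopt it.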